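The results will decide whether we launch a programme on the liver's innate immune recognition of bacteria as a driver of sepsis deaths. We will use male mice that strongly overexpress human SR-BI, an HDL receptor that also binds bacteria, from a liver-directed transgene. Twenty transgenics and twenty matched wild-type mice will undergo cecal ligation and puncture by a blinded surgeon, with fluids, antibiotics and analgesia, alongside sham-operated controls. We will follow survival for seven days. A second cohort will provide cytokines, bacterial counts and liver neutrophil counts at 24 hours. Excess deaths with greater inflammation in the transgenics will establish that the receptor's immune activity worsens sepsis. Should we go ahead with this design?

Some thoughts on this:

Excess deaths would point to immune recognition only if the transgenics were otherwise comparable when sepsis began. Surgical variation is an unlikely source of bias with a blinded surgeon and matched care. Twenty mice per group can reveal a large survival difference, roughly forty to forty-five percentage points, so the size limits sensitivity without invalidating a clear result. A liver-directed transgene might also be expressed weakly elsewhere, but that would probably add little to the SR-BI those tissues already make.

Even expression confined to the liver, though, has consequences throughout the body. SR-BI removes cholesterol from HDL, and strong hepatic overexpression drives plasma HDL very low. Mice carry most of their circulating cholesterol in HDL, which also binds and neutralises endotoxin. The transgenics would therefore enter surgery with less capacity to buffer bacterial products.

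HDL also supplies the adrenal glands with cholesterol for making corticosterone. A reduced supply may suffice at rest or after sham surgery, so the controls could look healthy. Sepsis demands a large, sustained rise in output, and a shortfall then would release the brake on cytokines and weaken vascular tone, with the resulting injury provoking further inflammation. We could see more deaths, higher cytokines and more liver neutrophils without any contribution from the receptor's binding of bacteria. Bacterial counts would not settle the matter, because shock and steroid levels also affect clearance.

We should not let this design decide the programme. We are confident that HDL will fall, and consider the risk of a misleading positive result substantial. We should first run a small comparison of HDL and early post-surgical corticosterone in septic mice of both genotypes, then use it to build the survival study around a comparator with similarly low HDL and normal hepatic SR-BI, with corticosterone support equalised across groups. Excess deaths that persisted in that comparison would give us much firmer grounds for investing in the receptor's immune role.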